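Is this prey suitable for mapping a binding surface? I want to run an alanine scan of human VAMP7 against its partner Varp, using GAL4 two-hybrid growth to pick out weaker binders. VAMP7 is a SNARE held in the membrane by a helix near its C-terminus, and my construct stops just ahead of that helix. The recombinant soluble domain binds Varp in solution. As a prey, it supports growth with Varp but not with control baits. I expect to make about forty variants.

A quick tally of spots that fail to grow would count poorly expressed variants as binding mutants. Check each candidate by western blot, and compare it with wild type in a dilution series on both histidine and adenine selection. Keep your control baits, and test the most interesting substitutions with purified protein to check folding and binding.

Your construct boundary is fine. Trimming becomes a worry when someone dismisses a partner after testing only the soluble portion of a tail-anchored protein. With LsNAC069, an ER transcription factor from lettuce, that approach misses interactions that the intact protein shows in both yeast and plant cells. How often this carries over to other proteins is less clear, so an unexplained negative deserves a comparison with and without the tail.

You are starting from a specific positive, backed by direct binding in solution. Your fragment contains enough of VAMP7 to make the contact you are studying, and restoring the helix is unnecessary for that purpose. Order the forty variants in your present vector.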